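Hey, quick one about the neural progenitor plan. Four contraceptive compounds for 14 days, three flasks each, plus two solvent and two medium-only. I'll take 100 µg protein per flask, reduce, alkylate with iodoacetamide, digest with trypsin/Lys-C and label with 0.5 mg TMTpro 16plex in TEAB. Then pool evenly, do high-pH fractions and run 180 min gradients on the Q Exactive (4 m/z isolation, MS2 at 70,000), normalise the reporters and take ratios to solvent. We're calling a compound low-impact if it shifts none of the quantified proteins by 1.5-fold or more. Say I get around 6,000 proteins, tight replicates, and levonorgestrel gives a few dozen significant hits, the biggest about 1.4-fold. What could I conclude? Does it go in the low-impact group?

The difficulty is that your cutoff concerns real protein changes, while this acquisition tends to underestimate them. A 4 m/z window lets other peptides through with the target, and all of them release reporter ions in MS2. Most come from unchanged proteins, so they pull the ratios towards 1. High-pH fractionation and long gradients reduce that interference without removing it. The 70,000 resolution separates the reporter channels, but cannot tell which peptide a reporter came from.

It takes little interference to matter here. If unchanged background supplies 20% of the control reporter signal, a true 1.5-fold increase reads as 1.4. At 30 to 50%, your observed 1.4 would correspond to roughly 1.6 to 1.8. Those figures are illustrative, but such interference is quite plausible with a window that wide. Tight replicates won't rule it out, because all channels are measured in the same spectra and the bias is highly reproducible.

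If you haven't run the samples yet, narrow the isolation to around 1 m/z, as sensitivity allows, or use SPS-MS3 if you can get time on a Tribrid. With existing data, filter for high precursor purity and see whether the top ratios grow. Then measure the leading hits by label-free PRM or DIA, ideally on digest saved before labelling, so keep an aliquot from every flask. Apply the same standard to all four compounds.

You could conclude that levonorgestrel reproducibly shifts a few dozen of about 6,000 proteins, assuming those hits survive multiple-testing correction, and that the largest measured change is about 1.4-fold. I wouldn't put it in the low-impact group yet. Its strongest effects could well exceed 1.5-fold, so leave it unclassified until you have measured them with less interference.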